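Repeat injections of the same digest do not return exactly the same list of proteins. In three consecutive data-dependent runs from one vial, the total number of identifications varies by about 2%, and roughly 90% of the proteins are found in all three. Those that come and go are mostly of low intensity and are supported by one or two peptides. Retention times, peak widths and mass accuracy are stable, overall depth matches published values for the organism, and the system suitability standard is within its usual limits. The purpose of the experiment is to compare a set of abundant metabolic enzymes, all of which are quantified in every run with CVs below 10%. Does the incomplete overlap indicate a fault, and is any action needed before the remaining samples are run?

No, this is normal for data-dependent acquisition, and you can run the remaining samples as planned. A 2% spread in identifications and 90% protein overlap across three injections indicate good repeatability.

The instrument chooses precursors in real time, and small fluctuations in intensity and timing change which weak ones get fragmented. Borderline matches also move either side of the false discovery threshold. Proteins supported by one or two faint peptides therefore come and go, while abundant ones are found every time. Your enzymes are in the second group, and their CVs below 10% are the result that matters.

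Keep the method unchanged, randomise the sample order and inject a pooled digest every eight to ten runs to track drift. Base the comparison on biological replicates, since these repeat injections measure only instrument variation.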